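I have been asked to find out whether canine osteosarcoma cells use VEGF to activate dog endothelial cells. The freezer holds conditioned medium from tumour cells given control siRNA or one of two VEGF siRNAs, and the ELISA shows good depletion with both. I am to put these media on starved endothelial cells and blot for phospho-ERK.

A quick blot with neat medium could wrongly clear VEGF. Tumour medium can be so potent that leftover ligand and other factors probably keep ERK saturated despite good silencing. I will first run control medium neat and at 1:5, 1:20, 1:50 and 1:100, going further if the signal holds. Then I will fix a dilution just below the plateau and well above baseline, and compare all three media there, using the same serum-free diluent. A drop would show that VEGF contributes at that dose, so I will report the dilution alongside any neat result.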